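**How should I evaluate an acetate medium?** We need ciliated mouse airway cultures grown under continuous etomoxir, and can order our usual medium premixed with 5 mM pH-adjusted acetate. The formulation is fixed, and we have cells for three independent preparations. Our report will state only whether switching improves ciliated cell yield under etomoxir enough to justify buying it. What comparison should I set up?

**Top answer:** This has the shape of an add-back experiment, where an ingredient's own ill effects can cancel the good it does. Indeed, 5 mM acetate can suppress airway differentiation, perhaps by slowing fatty acid oxidation. Reports conflict, so someone investigating acetyl-CoA shortage should check acetate by itself and separately block cytosolic acetyl-CoA production.

The error arises, however, only when failure is taken to reveal a mechanism. You are judging a fixed product by its net effect. Whether it supplies nothing useful or helps and harms equally, you would decline to buy it.

Split each preparation between the two media, both containing etomoxir. Count ciliated cells per insert blind at your normal harvest, and buy the premix if the gain is worth the price.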